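A cell biologist would naturally assume that removing a Golgi sorting factor slows the departure of cargo. Without AP-1, however, cargo can leave on time in unsorted tubules that depend on microtubules. The defect emerges when those tracks are dismantled.

A virologist might expect opened, non-replicating HIV particles to need the capsid stabiliser IP6 for DNA synthesis. With little pore-forming peptide they manage without it, possibly supported by residual membrane. Both assays can miss a requirement because something else keeps the output going.

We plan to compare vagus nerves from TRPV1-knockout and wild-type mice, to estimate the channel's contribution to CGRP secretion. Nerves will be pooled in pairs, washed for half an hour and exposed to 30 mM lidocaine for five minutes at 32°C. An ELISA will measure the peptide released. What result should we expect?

Here too, one component is deleted and only the end result is recorded, so any backup will shrink its apparent contribution.

- TRPV1 matches AP-1 and IP6, the things removed.
- Secreted CGRP matches cargo exit and DNA.
- Channel-independent release would match the tubules and the proposed membrane support.

We should suspect a small or absent genotype difference, wrongly suggesting that vagal TRPV1 hardly matters.

The grounds come from mouse sciatic nerve. There, losing TRPV1 or TRPA1 removes over 90% of release at 10 mM. At 30 mM, wild-type release declines and a route partly using internal calcium stores closes the gap. Vagus needs its own calibration, so test both concentrations on separate nerves, including double knockouts if available. Adopt the concentration at which wild types release strongly and double knockouts fail, with 10 mM the leading candidate.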